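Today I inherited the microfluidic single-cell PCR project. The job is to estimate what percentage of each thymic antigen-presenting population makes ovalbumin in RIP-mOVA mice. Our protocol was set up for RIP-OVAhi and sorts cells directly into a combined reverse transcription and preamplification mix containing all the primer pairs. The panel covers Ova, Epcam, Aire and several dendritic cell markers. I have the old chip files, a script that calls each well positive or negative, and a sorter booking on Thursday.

With both Ova primers present during reverse transcription, either RNA strand can make a well positive. The script would therefore count a cell containing only antisense RNA as a producer.

The change of line makes this matter. Ordinary qPCR confines Ova to mature medullary epithelium in RIP-OVAhi, but finds it in dendritic cells and other antigen-presenting subsets in RIP-mOVA. Antisense is only a candidate explanation, so I must allow for true expression too.

On Thursday I will also collect bulk samples of every population, with nontransgenic counterparts. Comparing Ova with Epcam, both scaled to mature medullary epithelium, will help me judge carryover.

The essential addition is three separate reverse transcriptions per sample: reverse primer for sense, forward primer for antisense, and enzyme without primer for background. I will test specificity on known templates and adopt tagged primers if self-priming is substantial. From standard curves I will calculate sense (S) and antisense (A) copies above background, reporting S and S/(S+A).

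Until sense-specific in situ hybridization with cell markers supports them, my chip percentages will be labelled "Ova RNA, either strand".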